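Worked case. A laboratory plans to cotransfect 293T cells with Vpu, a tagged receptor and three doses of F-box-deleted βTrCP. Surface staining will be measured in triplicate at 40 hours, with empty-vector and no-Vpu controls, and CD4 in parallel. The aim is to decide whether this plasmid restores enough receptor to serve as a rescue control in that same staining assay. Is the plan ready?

A decision here may rest on an interfering fragment having no effect. Such fragments can block some of a protein's actions and miss others. For unknown reasons, F-box-deleted βTrCP can rescue one Vpu target yet fail at all tested doses on another that needs the ligase. A claim about dependence would therefore call for a double paralog knockout and separate add-backs.

The failure misleads, however, only when it is converted into a statement about the ligase. This laboratory is judging the plasmid. If staining stays low, the plasmid is useless as a rescue control, whether or not βTrCP is required. If staining recovers reliably, it is suitable.

The plan is ready. Run the titration, compare staining with and without Vpu at each dose, and adopt the plasmid if it gives clear, reproducible rescue.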